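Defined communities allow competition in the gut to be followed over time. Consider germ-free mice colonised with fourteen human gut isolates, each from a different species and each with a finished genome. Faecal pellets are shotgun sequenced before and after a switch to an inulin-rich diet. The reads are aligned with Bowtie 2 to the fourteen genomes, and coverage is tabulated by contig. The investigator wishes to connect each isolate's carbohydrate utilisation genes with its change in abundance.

Before joining genomes to abundances, ask where the abundance labels came from. A marker-based profiler such as MetaPhlAn reports species-level genome bins from its own database, and the bin it reports for an organism can differ from the nearest one by whole-genome similarity. With such profiles, simulated isolate reads must be passed through the profiler to find the right rows.

Here the reads were aligned to the isolates' own genomes. Each coverage value already belongs to a known isolate, so there is no second naming system to reconcile, and the ordinary direct join is correct.

1. List every contig with the isolate it came from, making sure that contig names are unique across the combined reference.

2. Apply the same alignment filters to all samples, and treat reads that match several genomes equally well in a consistent way. Distinct species usually differ enough for most reads to be placed confidently.

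3. Calculate each genome's mean depth as its total aligned bases divided by its length. This is the length-weighted mean of its contig depths, and it prevents large genomes from appearing more abundant merely because they attract more reads.

4. Divide each genome's depth by the sum of all fourteen depths in that sample to obtain relative abundance.

5. Carry out routine quality checks. Most reads remaining after host removal should map, and reads assigned to a rare member should be scattered along its genome rather than piled on a few conserved regions.

6. Join the abundances to the gene annotations by isolate identifier.

7. Compare values before and after the diet change within each mouse, allowing for shared cages, and relate the changes to gene content.

The results are proportions, so one member can appear to fall simply because another has grown. A measurement of total bacterial load is needed if the question concerns absolute numbers.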